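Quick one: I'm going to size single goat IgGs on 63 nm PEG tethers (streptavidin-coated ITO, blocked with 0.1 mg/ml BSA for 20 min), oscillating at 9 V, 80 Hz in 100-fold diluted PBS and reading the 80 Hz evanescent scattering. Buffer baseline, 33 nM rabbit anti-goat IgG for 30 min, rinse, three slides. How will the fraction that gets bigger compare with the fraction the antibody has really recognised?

Let's start with what makes a spot brighter. The 80 Hz signal depends on both how strongly the molecule scatters and how far it moves through the evanescent field. Sizing works most simply for well-charged particles that pull the tether taut, so that the travel is fixed.

Does IgG qualify? It carries only a modest charge, which varies between molecules, and a rabbit antibody could partly cancel it. A recognised molecule could then move less, or disappear. However, the dilute buffer reduces screening, and our baseline selects molecules that already respond to the drive. One bound antibody doubles the mass, giving about 26% more diameter and roughly 1.6 to 2 times the signal. We would have to lose about 40–50% of the travel to hide that. Nearly neutral or stuck complexes could do so, but they should be a minority if 9 V is comfortably on the amplitude plateau.

Could we get growth without recognition? Low salt encourages sticking, but antibody adsorbed to the blocked surface does not oscillate and is largely rejected at 80 Hz. It would have to attach to the moving molecule and survive the rinse, which strongly favours specific binding. Nonimmune rabbit IgG would measure that background.

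So we expect the fraction that gets bigger to be close to the fraction stably recognised, probably a little lower. We should sweep the voltage before and after binding to confirm the plateau, and count spots that dim or vanish separately, since we cannot assume those are unbound.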